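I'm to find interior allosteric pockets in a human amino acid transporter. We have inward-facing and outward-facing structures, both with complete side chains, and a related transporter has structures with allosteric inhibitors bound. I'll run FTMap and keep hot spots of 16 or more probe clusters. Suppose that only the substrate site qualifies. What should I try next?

The obvious worry is having mapped just one state, but we cover both ends of the transport cycle.

What bothers me is the pass mark. A definition drawn from textbook examples omits real cases that only partly resemble them. People who count only perfect sequence matches for a motif antibody overlook sites it really detects. My perfect match is 16 clusters, and I might wrongly report that there is nothing else to target.

In GPCRs, that soluble-protein threshold fails: allosteric pockets bind potent ligands at 7 to 13 clusters, probably partly through competition for probes. For transporters this is only my suspicion. I'll strip the inhibitors from the relative, run FTMap and FTSite, sum adjacent hot spots, and keep either program's top three. If that recovers the known sites, I'll shortlist our two structures the same way.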